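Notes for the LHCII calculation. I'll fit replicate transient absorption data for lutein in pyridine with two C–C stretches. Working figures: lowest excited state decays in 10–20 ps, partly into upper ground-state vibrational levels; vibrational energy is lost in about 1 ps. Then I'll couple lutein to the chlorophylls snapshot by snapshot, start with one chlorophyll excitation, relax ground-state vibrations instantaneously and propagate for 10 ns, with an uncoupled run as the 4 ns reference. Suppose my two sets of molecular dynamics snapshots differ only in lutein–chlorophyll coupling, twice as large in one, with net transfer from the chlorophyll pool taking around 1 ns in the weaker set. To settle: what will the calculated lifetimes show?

Let's ask what our lifetime responds to. It tracks loss of chlorophyll excitation through intrinsic decay, at 0.25 per ns, plus net transfer to lutein. Without transfer, we simply recover 4 ns.

Could instantaneous cooling distort that? Hot ground-state lutein would matter if it persisted long enough to alter further transfer. But it cools in about 1 ps and is fed over 10–20 ps, so its population is only 5–10% of an already small excited-lutein population. Moreover, by the time lutein reaches those levels, our single excitation is spent, leaving none to transfer.

Could lutein's decay become the bottleneck and hide the coupling difference? It empties at 50–100 per ns, against net delivery of roughly 1–4 per ns. Back-transfer would need to approach that decay rate to flatten the response, which is unlikely for roughly resonant or downhill transfer this slow.

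So we can use rates proportional to coupling squared. The weaker set gives 0.25 + 1 = 1.25 per ns, or about 0.8 ns. The stronger gives 0.25 + 4 = 4.25 per ns, or about 0.24 ns, slightly longer with back-transfer. Both are clearly quenched against 4 ns and differ roughly threefold, and 10 ns captures both decays comfortably.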